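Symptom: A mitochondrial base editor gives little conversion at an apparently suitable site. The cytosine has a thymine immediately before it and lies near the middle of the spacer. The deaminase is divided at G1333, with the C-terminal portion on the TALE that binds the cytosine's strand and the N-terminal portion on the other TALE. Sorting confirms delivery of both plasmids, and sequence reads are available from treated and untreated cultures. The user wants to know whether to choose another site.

The telling detail is that the C-terminal portion is tethered to the very strand that needs editing. Although this seems natural, the arrangement tends to favour the other strand, probably through the way the rebuilt enzyme meets the helix. Abandoning the site would be premature.

Exchange the halves while keeping both binding sites. The TALE on the cytosine's strand should receive G1333-N, and the TALE across from it should receive G1333-C. Run old and new pairs together, and sequence sorted cells a week later. This check matters because experience comes from a narrow range of mouse targets and does not extend to other splits, zinc fingers or cytosines at spacer margins.

Once conversion improves, examine the entire mitochondrial genome. Average the cytosine-to-thymine frequency outside the target and divide by the untreated average. If the result is well above one, make less editor by adding a hammerhead ribozyme after the stop codon and before the polyadenylation signal, by connecting the monomers through T2A, or both. Together these can reach about background, but verify that enough target conversion remains.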